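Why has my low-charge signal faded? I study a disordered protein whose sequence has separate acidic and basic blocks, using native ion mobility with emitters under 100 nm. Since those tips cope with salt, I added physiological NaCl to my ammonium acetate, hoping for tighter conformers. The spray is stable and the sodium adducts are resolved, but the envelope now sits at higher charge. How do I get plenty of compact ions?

Leave out the NaCl and bring the ammonium acetate down to about 20 mM. Your acidic and basic blocks probably pull the chain together. Salt screens that pull, so the protein expands before spraying and emerges more highly charged and extended. Attached sodium barely offsets this.

Substituting extra ammonium acetate would also screen, because every dissolved ion contributes to ionic strength: I = ½Σcᵢzᵢ², using concentrations and charges.

This behaviour is documented for only one protein, so compare both buffers at identical settings, summing the area-normalised cross section distributions of all charge states weighted by intensity.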